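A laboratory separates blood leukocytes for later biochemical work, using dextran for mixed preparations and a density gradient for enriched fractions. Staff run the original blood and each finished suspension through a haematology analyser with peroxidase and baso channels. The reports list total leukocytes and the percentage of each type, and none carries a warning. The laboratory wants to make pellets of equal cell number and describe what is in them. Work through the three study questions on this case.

Use the analyser's baso channel for each suspension's total, and identify the cell types by cytospin or flow cytometry.

**Question 1. Why should the printed percentages for the suspensions be set aside?**

They depend on how strongly the cells stain for myeloperoxidase. Neutrophils give up part of this enzyme during either kind of separation, however gently it is done, and some then fall within the monocyte gate. The report shows too few neutrophils and too many monocytes, even for a nearly pure granulocyte fraction. The absence of a warning does not rule this out. The baso channel escapes the problem because it measures nuclear features.

**Question 2. What should staff do from blood draw to pellet record?**

First, they should record the donor's count and differential from untouched blood. Second, they should isolate the cells with gentle handling, a fixed schedule and minimal centrifugation. Third, they should measure the baso total and calculate aliquot volume as the desired cell number divided by the concentration. Fourth, they should classify the suspended cells on a stained cytospin or with lineage antibodies. Flow is preferable for precise monocyte values, because a 400-cell slide count leaves a 6% estimate uncertain by roughly ±2.3 points. Finally, they should multiply each fraction by the pellet's cell number and write down its source.

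Whole-blood percentages can substitute for dextran preparations only after early samples show adequate agreement with slides or flow. They can never describe the gradient fractions.

**Question 3. How can staff check their own preparations?**

Checking is worthwhile because the evidence comes from a single laboratory and does not establish how many cells are misread. Staff should view the plots from before and after separation side by side. A leftward neutrophil shift in the peroxidase plot with a stable baso pattern points to degranulation. The baso polymorphonuclear fraction should also approximate neutrophils plus eosinophils, although that channel cannot tell monocytes from lymphocytes.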